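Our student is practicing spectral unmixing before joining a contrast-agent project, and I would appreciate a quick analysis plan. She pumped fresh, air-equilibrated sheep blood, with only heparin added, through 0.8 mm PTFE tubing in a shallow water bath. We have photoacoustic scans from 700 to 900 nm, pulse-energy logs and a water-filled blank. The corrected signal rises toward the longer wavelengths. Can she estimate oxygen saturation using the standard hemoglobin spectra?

She can use the standard spectra. PTFE raises a concern with aqueous indocyanine green, because that dye coats the wall and its spectrum changes. Your blood contains no dye, and its hemoglobin is carried inside red cells.

Have her correct for pulse energy and attenuation through the bath, subtract the blank, and fit the tube's spectrum as a nonnegative sum of oxyhemoglobin and deoxyhemoglobin. Saturation is the oxyhemoglobin coefficient divided by the sum of both coefficients. The rising curve is consistent with well-oxygenated blood, and she should inspect the fit residuals as usual.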